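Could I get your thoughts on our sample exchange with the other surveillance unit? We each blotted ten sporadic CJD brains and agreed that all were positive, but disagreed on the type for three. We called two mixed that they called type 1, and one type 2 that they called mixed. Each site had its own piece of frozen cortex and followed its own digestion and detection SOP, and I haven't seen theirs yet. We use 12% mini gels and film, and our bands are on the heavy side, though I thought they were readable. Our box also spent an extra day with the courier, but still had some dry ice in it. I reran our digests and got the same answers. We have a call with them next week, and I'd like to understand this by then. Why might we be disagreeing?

My best bet is that your pieces of cortex really differed. Types 1 and 2 coexist in roughly a third of sporadic CJD brains, often patchily, and all three disagreements are between mixed and pure calls. However, you saw relatively more type 2 each time, which could be chance but hints at a method difference. Rerunning the same digests can't separate these possibilities. The courier delay isn't a concern, since dry ice remained.

Digestion is the next suspect. Mild digestion can leave partly trimmed type 2 fragments that resemble type 1, while harsh digestion can remove a minor type 1 component. Antibodies matter too, since 12B2 detects type 1 and partly trimmed fragments, 1E4 favours type 2, and 3F4 sees both. If you use 1E4 with only 5 to 10 µg/ml proteinase K, type 1 alone can show a 19 kDa band, pushing your calls towards type 2. How often this happens is unclear, so check whether that band gives way to 21 kDa at 50 µg/ml or more. Finally, heavy bands on a mini gel can merge a doublet or make one broad band look mixed, and long film exposures reveal minor bands that another lab might never score.

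Before the call, I'd redigest the three homogenates with 100 µg/ml proteinase K for an hour at 37°C, alongside a severalfold higher dose, keeping the pH fixed. Run twofold dilutions on a longer 15% gel with type 1, type 2 and deliberately mixed controls, then probe with 3F4 and take short exposures. A true mixture should show two distinct unglycosylated bands at about 21 and 19 kDa that survive stronger digestion. PNGase F helps if they remain unclear.

Ask now for their SOP and raw images, including enzyme dose, buffer pH, antibody, sampled region and their rule for calling a case mixed. You may simply be scoring faint bands differently.

The deciding experiment is to swap homogenates and digests from those three. If the call follows the homogenate, it is sampling. If it follows who digested it, it is digestion, and if it follows who blotted it, it is detection or scoring. For anything unresolved, check codon 129 and histology, where patches of confluent vacuoles with perivacuolar PrP support a type 2 component in an MM case.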